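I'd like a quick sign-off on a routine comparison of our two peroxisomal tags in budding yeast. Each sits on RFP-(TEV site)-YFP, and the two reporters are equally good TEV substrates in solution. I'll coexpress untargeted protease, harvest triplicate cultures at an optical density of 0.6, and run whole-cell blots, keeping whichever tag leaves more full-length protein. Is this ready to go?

One tag might have obstructed the cleavage site, but their equal susceptibility in solution answers that. I'd pause over using survival as evidence of escape when the escape route doesn't strip off binding partners. Cargo that crosses a membrane still folded can bring its own destroyer along, so survivors undercount the molecules that got across.

In your strains, the route is peroxisomal import, and TEV is probably a passenger on the reporter, cutting it after delivery. Full-length protein would then understate import and flatten the contrast between tags. You could see a tie, and keep the poorer tag, despite an order-of-magnitude difference in import before cleavage.

So change the readout before starting. Imported reporter can apparently still be cut, but its RFP then stays in the peroxisome, while RFP cut loose beforehand fills the cytosol. Leave reporter expression constant and prepare a protease series spanning about a hundredfold, together with a strain lacking it. On the confocal, look for yellow puncta throughout and red puncta in the protease-free cells. Then find a single level at which both tags give measurable cytosolic and punctate RFP. Subtract background, divide mean RFP brightness within the YFP spots by that in the cytosol, and keep the tag with the greater value.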